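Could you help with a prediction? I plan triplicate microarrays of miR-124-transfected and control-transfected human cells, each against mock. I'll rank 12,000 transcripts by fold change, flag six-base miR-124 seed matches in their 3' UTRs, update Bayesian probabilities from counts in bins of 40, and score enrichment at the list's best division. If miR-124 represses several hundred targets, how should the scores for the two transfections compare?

I'll start with what each transfection adds besides miR-124. Lipid and handling stress the cells, but a reagent-treated mock largely subtracts that, and labelling biases should be similar in both comparisons. The control duplex has its own seed and will repress its own accidental targets. Unless either strand shares the miR-124 seed, which I'd check, these will be mostly different transcripts.

Both duplexes also occupy Argonaute, which can relieve repression by endogenous microRNAs. That effect and the control's off-target repression both favour long UTRs, which are more likely to contain any hexamer. So I could see some miR-124 matches clustering in the control ranking through length alone. To rival real targeting, though, this indirect association would have to nearly double the match frequency among the top transcripts. I'd expect a much smaller shift. Choosing the best of 300 bin boundaries adds at most roughly two or three log units.

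I therefore predict a far higher score for miR-124, roughly tens of log10 units if that is your scale, with matches concentrated at the repressed end. The control should be much lower and flatter, though not necessarily zero. If it shows a sizeable peak, I'd compare unrelated hexamers and match for UTR length.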